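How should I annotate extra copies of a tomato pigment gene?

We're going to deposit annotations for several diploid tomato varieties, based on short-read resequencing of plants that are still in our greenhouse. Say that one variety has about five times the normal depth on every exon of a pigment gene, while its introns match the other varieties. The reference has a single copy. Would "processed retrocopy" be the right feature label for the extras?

That plot supports "amplified exons". Extra copies can keep all their introns and still raise short-read depth only over exons. Whether tomato genes behave this way isn't established, so look at the structure before you deposit a label.

Collect leaves from the very plants you sequenced, including varieties without the gain, and get long reads. Map them once with a genomic aligner such as BLASR or NGM-LR, and once with GMAP, which is splice-aware. The first run shows intron coverage but can drop a true retrocopy at default settings. GMAP can pick that copy up, though you should expect most ordinary genomic reads to go unmapped there, so save both.

Normalize each plant to its genome-wide mean depth and compare varieties. Are the introns elevated along with the exons? Then annotate intron-containing copies, or a mixture if the variety also has reads joining exon directly to exon. Use "processed retrocopy" when the gain stays within the exons and the reads show them joined. Otherwise, submit it as "amplified exons".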